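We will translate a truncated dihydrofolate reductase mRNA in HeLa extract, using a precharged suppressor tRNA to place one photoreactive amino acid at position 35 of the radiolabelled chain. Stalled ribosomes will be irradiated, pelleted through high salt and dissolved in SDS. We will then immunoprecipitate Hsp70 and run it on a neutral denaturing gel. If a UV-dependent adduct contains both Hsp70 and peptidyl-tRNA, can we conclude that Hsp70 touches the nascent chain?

That conclusion will be justified. Assigning a chaperone to a nascent chain becomes risky when the only evidence is that it purifies with the ribosome. For example, salt-washed human ribosomes stalled on luciferase retain Hsp70 that crosslinks to ribosomal protein eL24, with no detectable links to the chain.

In our design, however, the only photoreactive group is in the chain itself. A covalent link must start at position 35, so it identifies a neighbour of that residue. Any Hsp70 that merely sediments with the ribosome will separate from the chain in SDS, and the attached tRNA shows that the captured chain had not been released.

We will therefore use the ordinary analysis for photo-crosslinking. The band must require both UV light and the probe, and it must be recovered by the Hsp70 antibody but not by a control antibody. RNase treatment must reduce its apparent size by removing the tRNA. We will report a band that meets these criteria as direct contact between Hsp70 and nascent dihydrofolate reductase.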